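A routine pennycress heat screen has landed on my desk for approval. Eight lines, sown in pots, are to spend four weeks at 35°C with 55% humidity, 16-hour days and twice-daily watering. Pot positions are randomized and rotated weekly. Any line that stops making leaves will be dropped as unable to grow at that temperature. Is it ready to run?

Hot spots in the chamber are the first thing anyone would query, but randomizing and rotating deals with those.

I'm less happy that every failure gets one explanation when the treatment has two effects. Warm air at ordinary humidity also speeds evaporation, and loss can outrun replacement even with water close at hand. If that happens in pennycress leaves, I'll discard lines that could tolerate the temperature itself.

Potted Arabidopsis is my reason for doubt. For weeks above about 32°C it needs 80% humidity or more, probably to avoid water stress, and given that it grows at 36°C. This is a thinly documented rule for another species, so I need a check before signing. I'll grow a few of the lines at 35°C at both 55% and at least 80%, watering alike and logging conditions at plant height. If humid air improves growth, the whole screen will run humid, and no line gets dropped for failing at 55%.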